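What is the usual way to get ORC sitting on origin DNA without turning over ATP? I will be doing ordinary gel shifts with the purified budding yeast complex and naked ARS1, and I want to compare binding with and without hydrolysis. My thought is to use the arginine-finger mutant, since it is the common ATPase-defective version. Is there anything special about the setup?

Use the wild-type complex with ATPγS. It gives about the same binding as ATP while suppressing hydrolysis. The mutant changes two things at once: it stops hydrolysis and removes the approximately sevenfold boost that ATP gives to binding. Your gel would suggest a need for hydrolysis that doesn't exist.

Stay below saturation and compare ATPγS, ATP and nucleotide-free reactions, pretreating the nucleotide-free mix with 0.25 U of apyrase before ORC goes in. A Walker A mutant provides the ATP-independent baseline, and a probe with a broken ORC site checks specificity.

Your bound fraction is shifted/(shifted + free), counting the single-ORC band. Scale it to wild type with ATP on the same gel, then take the ratio with and without nucleotide. Roughly one means no stimulation.

ATPγS does turn over slowly, so measure that in lengthy reactions and try less time if it is appreciable. It also inhibits Cdc6 and Mcm2–7, so you couldn't single out ORC with those present. With ORC alone, go with ATPγS.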